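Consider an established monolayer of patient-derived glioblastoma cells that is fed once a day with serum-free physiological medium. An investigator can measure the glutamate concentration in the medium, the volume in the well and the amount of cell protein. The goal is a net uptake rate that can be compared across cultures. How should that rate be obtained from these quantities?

A well cannot lose more glutamate than it contains. Let V be volume, P protein and q net uptake per unit protein. While uptake is steady, concentration follows C(t) = C₀ − qPt/V, so q = V[C₀ − C(t)]/(Pt).

After exhaustion, that calculation returns VC₀/(Pt). The true rate has dropped out, leaving a lower bound set by supply. Such monolayers remove their roughly 100 µM within about 3 hours, so using t = 24 understates uptake by a factor of about 24/3 = 8 or more. The remaining 21 hours are probably spent near zero.

Since laboratories report differing behaviour, measure C at 0, 1, 3 and 24 hours under your usual conditions, including identically coated cell-free wells. Keep the endpoint if glutamate changes steadily and stays abundant, and add points for a plateau or late exhaustion.

For rapid clearance, practice favours several samples within 3 hours, although no direct comparison with endpoints backs this. Fit the initial straight segment, well above the detection limit, and report q = (cell-free slope − culture slope) × V/P.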